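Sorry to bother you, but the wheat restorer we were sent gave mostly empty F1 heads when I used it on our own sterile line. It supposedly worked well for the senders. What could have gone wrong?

Most likely the restorer doesn't suit your sterile line. It may be meant for a different cytoplasm (a kotschyi restorer need not restore timopheevii), or your line may be harder to restore, since wheat often needs several restorer genes together. Ask the senders which cytoplasm and female they used, and request seed of that female and their F1. A mismatch calls for a restorer proven on your cytoplasm, and a difficult background needs a stronger restorer or an easier female.

The next possibility is heat, cold or drought between booting and flowering, which can defeat otherwise adequate restoration. After that, consider mixed restorer seed or stray pollen, fixed by using fresh seed and bagged crosses from single tagged males.

To separate these, cross the same males onto both sterile lines. Grow about ten plants per cross beside their F1 and your maintainer, at roughly 20°C days and 15°C nights, and bag heads before flowering. Failure only on your female means cytoplasm or background. Poor set in their F1 too suggests conditions, while differences between males suggest mixed seed.

I'm assuming you mean heads on the grown F1 plants. If the heads you pollinated were empty, restorer genes aren't involved yet. Repeat with freshly shedding anthers when the stigmas are feathery, and pollinate again two days later.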